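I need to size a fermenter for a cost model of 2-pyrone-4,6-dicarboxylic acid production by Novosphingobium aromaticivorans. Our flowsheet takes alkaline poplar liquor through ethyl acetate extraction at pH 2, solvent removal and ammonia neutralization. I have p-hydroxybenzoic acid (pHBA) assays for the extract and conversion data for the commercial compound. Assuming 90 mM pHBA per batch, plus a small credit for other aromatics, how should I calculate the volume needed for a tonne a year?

Volume depends on titer, and your commercial pHBA data will probably overstate it. That crude oil can demand roughly four ammonium per pHBA, giving about 360 mM when conversion starts suffering near 100 mM. Delete the aromatic credit, because inhibition outweighs it.

Redraw the flowsheet with extraction at pH 5.5, back-extraction into plain water, concentration and then neutralization. Verify that the ammonium-to-pHBA molar ratio approaches one. Divide annual output by batches per year and by the titer measured on that feed, allowing for recovery losses. Model about 45 mM pHBA, since biomass feeds above 50 mM remain unproven.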